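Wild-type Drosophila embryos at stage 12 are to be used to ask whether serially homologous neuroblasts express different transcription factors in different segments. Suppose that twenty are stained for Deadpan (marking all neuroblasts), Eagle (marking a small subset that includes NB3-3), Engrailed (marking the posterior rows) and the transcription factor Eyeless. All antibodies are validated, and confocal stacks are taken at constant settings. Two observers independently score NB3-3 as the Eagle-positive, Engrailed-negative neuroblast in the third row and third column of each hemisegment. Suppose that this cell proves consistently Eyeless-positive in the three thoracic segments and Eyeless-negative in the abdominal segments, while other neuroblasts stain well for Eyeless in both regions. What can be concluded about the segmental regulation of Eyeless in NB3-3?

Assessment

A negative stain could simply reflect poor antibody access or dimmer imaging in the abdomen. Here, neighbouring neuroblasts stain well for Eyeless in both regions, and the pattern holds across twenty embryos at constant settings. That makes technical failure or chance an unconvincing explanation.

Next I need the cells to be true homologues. What establishes that here? Several neuroblasts express Eagle, and excluding Engrailed still leaves more than one, so the name comes from a grid position. Yet I am asking whether segments differ, and can hardly assume that their grids are identical. A consistent Eyeless difference fits either one cell regulated in two ways or two distinct cells occupying the same spot.

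No argument from these scores chooses between them. The missing piece comes from direct observation of the nerve cord, although it has had little independent confirmation. In the thorax, that spot belongs to a fifth Eagle-positive neuroblast which the abdomen lacks. This cell, proposed to be NB3-4, carries both Eyeless and Msh. Thoracic NB3-3 sits one place further out and expresses neither.

These data therefore do not show segmental regulation of Eyeless in NB3-3, and mistaken identity is the likelier explanation. I would repeat the stain with Msh included, tally the Eagle-positive neuroblasts in each region, and read Eyeless in the Eagle-positive cell lacking both Engrailed and Msh.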